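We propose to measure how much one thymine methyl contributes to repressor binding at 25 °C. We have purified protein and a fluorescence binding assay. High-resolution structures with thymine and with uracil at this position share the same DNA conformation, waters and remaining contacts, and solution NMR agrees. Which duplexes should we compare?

**Review.** The natural experiment deletes one group and reads only the net result, which understates the group's role whenever something else takes over. Plants with impaired cell-to-cell RNA movement can still show RNA-induced bleaching, probably because sap offers another path. With uracil substitution, the corresponding danger is a complex that rearranges and apparently regains the lost energy, making a recognised methyl seem unimportant.

That requires the uracil duplex to be bound differently. Your structures show that it is bound the same way, and the agreement extends to solution, so the ordinary comparison is sound.

Order otherwise identical T:A and U:A duplexes and titrate them in replicate. Report the contribution as 0.59 × ln[Kd(U)/Kd(T)] kcal/mol, with its error.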